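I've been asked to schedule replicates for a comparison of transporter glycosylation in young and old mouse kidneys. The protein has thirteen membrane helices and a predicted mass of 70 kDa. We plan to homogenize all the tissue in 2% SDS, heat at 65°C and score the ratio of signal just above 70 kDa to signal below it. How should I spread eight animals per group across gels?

The ratio presumes that both forms predate a fairly aggressive workup. If processing converts one into another, replication just repeats the conversion. I remember that putting metals back into the enzyme SOD1 can oxidize it too, so behaviour attributed to the metals may come from the handling.

Our hot SDS could likewise inflate my numerator by emptying the denominator, and I'd report aggregation as glycosylation with no tissue left to check.

Even 65°C extraction can move most of a multipass protein into a sharp aggregate roughly 25% above the monomer, with the glycosylated monomer running under its predicted mass. That's unconfirmed for this transporter, so a pilot goes first. I'll extract spare kidney membranes overnight at 4°C in 1% dodecyl maltoside, denature overnight at room temperature, and run them against heated SDS homogenate. An aggregate should recede in the gentle lane. Once that comparison and a mock-controlled PNGase F digest identify the bands, I'll balance ages across gels using the gentle preparation.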